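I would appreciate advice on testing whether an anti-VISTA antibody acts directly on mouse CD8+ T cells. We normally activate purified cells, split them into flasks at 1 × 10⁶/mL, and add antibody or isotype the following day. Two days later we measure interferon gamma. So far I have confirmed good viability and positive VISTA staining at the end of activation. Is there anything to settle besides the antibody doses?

Change the split first. At your usual density, expect surface VISTA to be largely gone before dosing, so even a good antibody could look inactive. Activated cells keep it for at least three days when held at about 3 × 10⁶/mL or more.

1. That figure has only one laboratory behind it, so try 0.5, 1, 2, 3 and 5 × 10⁶/mL first. Stain before seeding, a day later and at your endpoint, and adopt the lowest density that leaves cells positive and healthy.
2. After each wash, divide the live count by that density to get your maximum volume. Replace the flasks with 96-well plates, starting with 200 µL per well.
3. Add antibody in a small volume, and keep all groups equally dense through treatment.
4. Watch for yellowing and cell death. Exchange part of the medium as needed, identically across groups, maintaining the antibody concentration.
5. Stain untreated companion wells against an isotype at dosing and harvest, since your treatment may block the detection antibody.

Interpret unchanged interferon gamma only if those companion wells still carried VISTA.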